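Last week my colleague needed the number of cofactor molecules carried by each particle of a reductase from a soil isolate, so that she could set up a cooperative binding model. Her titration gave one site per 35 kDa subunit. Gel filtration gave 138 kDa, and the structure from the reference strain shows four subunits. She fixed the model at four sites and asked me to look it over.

Dividing the column mass by the subunit mass and checking against a structure is customary, but elution tracks hydrodynamic size, so a compact or dissociating hexamer can pass for that tetramer. Her model might need six sites. She should compare the isolate's sequence with the reference, because one cysteine can alter assembly, and run gels with and without reductant. She should then measure native masses by mass spectrometry and light scattering at several concentrations, matching the titration's range and redox state, before fixing the number of sites.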